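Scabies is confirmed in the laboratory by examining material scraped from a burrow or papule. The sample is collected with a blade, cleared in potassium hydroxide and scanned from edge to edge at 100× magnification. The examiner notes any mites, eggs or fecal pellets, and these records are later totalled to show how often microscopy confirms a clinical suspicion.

These three findings are not enough, because blades cut mites apart and hatching leaves broken shells. Up to about a third of positive slides may hold such remains without an intact mite or egg, although that share is uncertain. Even thorough examiners can dismiss them as debris.

Define and record two further categories. Mite fragments are pieces bearing mouthparts, body pieces or lone legs. Eggshell fragments are split shells, boat-shaped halves, slivers or scraps. Divide slides with any accepted finding by slides examined, and compare this with the three-category proportion to measure what fragments add.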